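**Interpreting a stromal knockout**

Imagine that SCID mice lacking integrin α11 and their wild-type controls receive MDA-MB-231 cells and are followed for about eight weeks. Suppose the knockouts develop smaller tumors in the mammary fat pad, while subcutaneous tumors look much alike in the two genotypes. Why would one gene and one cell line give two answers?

The visibility of a host effect depends on where a tumor is implanted. Loss of stromal α11 reduces this line's growth in the fat pad and has no detectable subcutaneous effect, although the evidence is too limited to rule one out. The pattern itself does not establish a mechanism.

Nor is the fat pad always the more revealing location. Growth of the same line varies among Rag1-null strains in the flank, with no detectable variation in the fat pad. Mammary tissue may compensate for a restrictive strain, but that idea is untested, and differences in sex or surgery could also account for the strain pattern.

A host comparison consequently needs both locations. Implant separate, age-matched females of each genotype in the flank or fourth fat pad, keeping the cell preparation, dose, operative procedure and analgesia alike. Verify tumor position, obtain excised weights and test whether genotype interacts with site. In the case described, report reduced mammary growth, state that no effect was detected subcutaneously, and carry both sites into further host comparisons.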